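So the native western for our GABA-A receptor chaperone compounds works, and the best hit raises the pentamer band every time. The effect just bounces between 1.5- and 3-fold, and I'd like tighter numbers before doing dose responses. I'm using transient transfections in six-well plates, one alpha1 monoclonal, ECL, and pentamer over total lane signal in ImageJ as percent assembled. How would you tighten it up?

Transfection variability is the likeliest source. Transfect one large dish, split it into wells the next day, then treat, so compound and vehicle share the same cells. Fix the subunit DNA ratio, confluence and DMSO concentration, and run triplicates.

Next, check for ECL saturation with a twofold lysate dilution series, using a digital imager or, better, a fluorescent secondary. Keep the detergent-to-protein ratio and background subtraction constant. Measure total alpha1 on an SDS blot too, since your ratio can hide a rise in overall receptor.

To locate the noise, run one lysate pair on three gels. If those agree, it's the cells or lysis, and a stable line is your fallback. For dose responses, put vehicle and your best hit on every gel and scale between them, because a faint vehicle band makes fold changes jumpy.

I'd call the ratio relative pentamer signal rather than percent assembled, since your antibody may bind pentamers and smaller species unequally. Check that your best hit also increases GABA-evoked currents.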